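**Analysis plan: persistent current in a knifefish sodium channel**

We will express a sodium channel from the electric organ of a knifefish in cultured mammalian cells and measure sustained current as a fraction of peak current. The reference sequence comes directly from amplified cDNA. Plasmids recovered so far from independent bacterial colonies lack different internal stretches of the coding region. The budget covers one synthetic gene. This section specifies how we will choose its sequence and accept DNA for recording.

We will rank designs encoding the unchanged protein by identity to the native DNA, defined as matching bases divided by coding length. After removing new repeats, promoter-like motifs, extreme GC content and rare-codon runs, we will order the lowest-identity design without supplier optimization. Conventional optimization pursues expression and may leave the insert prone to rearrangement in bacteria. Deliberate divergence has support only from frog channels and has no established threshold, so we will accept preparations only after digestion, complete sequencing and confirmation that they survive regrowth intact.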